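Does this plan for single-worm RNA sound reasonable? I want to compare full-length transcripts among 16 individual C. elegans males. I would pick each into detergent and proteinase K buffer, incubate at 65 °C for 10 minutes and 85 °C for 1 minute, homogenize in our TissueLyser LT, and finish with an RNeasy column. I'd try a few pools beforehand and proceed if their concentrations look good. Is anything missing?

The heated digestion ahead of your homogenization is what stands out. It gives degraded RNA, with an RNA Quality Number (RQN) of around 5 out of 10 in pools. Your trial would miss this because the yield is about the same as from an intact preparation, and you would go on to make full-length libraries from broken transcripts.

The TissueLyser is not at fault. The damage might come from the buffer, from heating RNA with magnesium, or from lacking RNAlater's protection. This procedure avoids all three and gives pools an RQN of about 10, so follow the RNAlater and cooling steps as faithfully as the milling.

1. Place one 5 mm stainless steel bead in a 2 mL tube and precool it on dry ice.
2. Add the undigested worms in RNAlater, using 30 µL for a pool or 10 µL for one male.
3. Leave the tube on dry ice for 15 minutes, then at room temperature for 2 minutes.
4. Add 600 µL of RLT buffer and run the TissueLyser LT at 50 Hz for 4 minutes.
5. Centrifuge at 16,873 × g for 3 minutes.
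6. Mix the supernatant with one volume of 70% ethanol.
7. Purify on an RNeasy Mini column and elute with 30 µL of water.

This is one way to get usable libraries from individuals, but a lone male won't provide enough RNA for a routine integrity reading. Keep your practice run, using triplicate pools of about 30, and measure RQN as well as yield. If they fall short of 8, look for RNase contamination or slow handling and repeat. Once they reach 8, process the 16 males alongside a control pool, check each male's cDNA size profile, and sequence those showing good long cDNA.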